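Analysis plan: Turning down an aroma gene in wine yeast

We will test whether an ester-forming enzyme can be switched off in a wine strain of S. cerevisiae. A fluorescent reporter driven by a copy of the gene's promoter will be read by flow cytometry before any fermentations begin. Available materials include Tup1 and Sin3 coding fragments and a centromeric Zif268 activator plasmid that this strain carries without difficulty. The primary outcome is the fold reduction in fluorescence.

Most people would begin by moving Tup1 or the Sin3 C-terminus onto the existing Zif268 plasmid. We will not, because such fusions can prevent usable colonies even when moderately expressed, however healthy the activator strain looks. They probably repress native genes at chance copies of the short binding site.

Our construct will instead consist of TetR, an SV40 nuclear localisation linker and Tup1, expressed from the HAC1 promoter. TetR has a much longer operator and can carry these same domains without hindering colony growth. We will add four tet operators to the target promoter and its reporter copy.

Growth will be assessed first. The supporting evidence is qualitative and may not extend to wine strains, so transformants must form colonies on about the same schedule as empty-vector controls before we proceed.

Fold repression will be the background-corrected fluorescence of the modified reporter without repressor, divided by that with repressor. We will also report the fraction of cells that remain bright and check that 50 µM tetracycline restores expression across the population.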